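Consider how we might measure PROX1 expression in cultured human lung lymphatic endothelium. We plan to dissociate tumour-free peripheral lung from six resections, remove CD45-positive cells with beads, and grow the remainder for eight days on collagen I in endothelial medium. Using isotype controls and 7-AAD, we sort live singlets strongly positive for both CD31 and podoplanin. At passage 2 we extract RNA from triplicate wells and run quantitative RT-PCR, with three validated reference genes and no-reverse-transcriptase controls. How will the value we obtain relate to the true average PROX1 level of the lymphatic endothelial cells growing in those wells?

We should obtain a good estimate of the average PROX1 mRNA level in those cells, expressed relative to our reference genes and subject to ordinary pipetting and amplification error.

Because we extract RNA from whole wells, the main question is whether other cells dilute the lymphatic signal. Our sort makes substantial dilution unlikely. Blood vessel endothelium carries CD31 but little podoplanin, while podoplanin-positive epithelium, mesothelium and fibroblasts lack CD31. We have already depleted leukocytes, and the singlet and viability gates remove most false double positives. A few stray cells may persist to passage 2, but even if they supplied 5% of the RNA, our value would fall by only about 5%, or less than a tenth of a PCR cycle.

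Any change in PROX1 during culture is part of what we are measuring, since our question concerns the cells in the wells. With stable reference genes and clean no-reverse-transcriptase controls, we can average the triplicates for each donor and report the mean and spread of the six donor values.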